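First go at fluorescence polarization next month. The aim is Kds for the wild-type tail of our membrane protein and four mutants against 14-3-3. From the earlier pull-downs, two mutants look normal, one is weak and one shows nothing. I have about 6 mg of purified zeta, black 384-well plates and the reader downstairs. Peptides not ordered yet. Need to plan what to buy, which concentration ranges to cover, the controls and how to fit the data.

I'd titrate zeta directly against labelled versions of all five peptides. Assuming the site is phosphorylation dependent, order phosphopeptides of about 15 residues spanning the site and mutations, with N-terminal fluorescein on a short linker. Get 1 to 2 mg each at 95% purity, plus labelled nonphosphorylated and unlabelled phosphorylated wild type. Keep the free carboxylate if the peptide ends at the native C terminus, and otherwise amidate it. Order now, as synthesis can take a month.

Check that the reader has polarization optics for about 485 nm excitation and 535 nm emission, and that your plates are nonbinding. Use 10 nM peptide in 20 µL of 20 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP and 0.01% Tween 20. Make 16 twofold dilutions from 100 µM zeta, counted as monomer, down to 3 nM. Duplicates of all five use about 1.1 mg, so you can afford a wild-type pilot and three independent runs. Spin the plate and read at 30 and 60 minutes to confirm equilibrium.

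Give the pull-down negative the full range too. If it keeps the phosphosite, it may bind only moderately more weakly than wild type, because nearby mutations can also reduce phosphorylation in cells, a step that synthesis bypasses. If it does bind, compare its phosphorylation in cells with wild type's on a Phos-tag gel, with phosphatase-treated and phosphosite-to-alanine controls.

Include buffer blanks, peptide alone, and protein alone at the top concentration. The nonphosphorylated peptide should barely bind, and unlabelled wild type should displace the tracer. Set the gain on peptide alone and the G factor with free fluorescein.

Fit anisotropy to a one-site model, using the quadratic form if the Kd is below about 100 nM, and report the mean and SD across runs. Correct for any change in total intensity on binding. If the weak mutant doesn't plateau, fix its maximum to wild type's and call the Kd approximate. Give a lower limit for a flat curve, or try gamma or eta, which often bind more tightly.

Competition is the better choice if labelled peptides are too costly or sticky. Use one wild-type tracer, zeta at one to two times its Kd, and unlabelled peptides up to about 500 µM, then fit an exact competition model.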